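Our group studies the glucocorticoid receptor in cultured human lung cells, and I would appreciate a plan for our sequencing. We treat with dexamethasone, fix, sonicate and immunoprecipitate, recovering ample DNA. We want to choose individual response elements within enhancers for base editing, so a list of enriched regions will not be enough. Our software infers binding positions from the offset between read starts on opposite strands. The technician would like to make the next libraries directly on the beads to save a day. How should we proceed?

Sonicated ChIP fragments span the crosslink, so forward 5′ ends lie left of the receptor and reverse ends lie right. Your software depends on that arrangement. On-bead Tn5 tagmentation can disrupt it by putting both strands' ends on both sides and favoring longer inserts, making positions less accurate.

Spend the extra day. Shear consistently short, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters. Measure the separation d between the strand lobes, shift each inward by d/2, smooth and take the summit. The evidence comes from few factors, so check separation at isolated response elements.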